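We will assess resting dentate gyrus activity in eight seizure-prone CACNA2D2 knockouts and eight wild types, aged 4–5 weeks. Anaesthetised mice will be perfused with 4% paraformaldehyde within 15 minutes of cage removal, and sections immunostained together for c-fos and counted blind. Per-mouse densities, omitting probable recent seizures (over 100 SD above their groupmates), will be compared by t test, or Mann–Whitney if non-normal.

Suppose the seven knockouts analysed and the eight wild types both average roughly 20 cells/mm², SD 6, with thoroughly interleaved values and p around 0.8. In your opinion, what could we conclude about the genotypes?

I start with what c-fos protein reports: strong neuronal activation over roughly the preceding few hours. Fifteen minutes is too short for handling or anaesthesia to produce much new protein, so these counts should reflect the home cage. Could failed staining make the groups look alike? Sparse labelling is normal in the dentate, and the intensely labelled knockout, stained alongside the others, shows that an increase was detectable.

I also wonder whether excluding that mouse hid a significant difference. Restoring one enormous value inflates the mean difference and its standard error about equally, giving a t near 1. In a Mann–Whitney test, it merely adds one top rank to otherwise interleaved values. Neither result would approach significance. A sustained elevation would instead have shifted the other seven knockouts upwards.

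I would conclude that, outside probable recent seizures, the genotypes show no detectable difference in resting dentate c-fos density. The 95% interval for the difference is roughly ±7 cells/mm², so changes beyond about a third are unlikely, although smaller ones, or firing changes that do not induce c-fos, remain possible. I would report the excluded mouse separately as having had a probable, unconfirmed seizure.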